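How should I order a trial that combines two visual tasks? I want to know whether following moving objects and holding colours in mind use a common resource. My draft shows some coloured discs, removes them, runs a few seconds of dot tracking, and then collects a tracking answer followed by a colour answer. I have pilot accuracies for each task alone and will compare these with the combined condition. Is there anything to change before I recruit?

Best answer: Where a dual-task cost appears depends on timing and priority as well as capacity. Your colours must survive the entire tracking episode, which observers may favour. Memory can then absorb the loss while tracking looks independent, even with calibrated tasks and tracking reported first. Your first response can also disrupt the second.

Give the tasks one timeline:

1. Show colours and ringed targets together for about 1.2 seconds.
2. Remove the rings, whiten the stationary discs, and move the dots for several seconds.
3. Stop and show both probes together. Ring one dot, a target half the time, and restore the colours, changing one half the time.
4. Only then ask one randomly chosen question.

Use identical displays for single-task blocks, and calibrate everyone to 70% correct, expecting about 75% with practice. For each task, compute logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)].

Two positive costs indicate mutual interference, although it could arise during encoding. The evidence for this design comes from small samples, so inspect each observer's costs.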